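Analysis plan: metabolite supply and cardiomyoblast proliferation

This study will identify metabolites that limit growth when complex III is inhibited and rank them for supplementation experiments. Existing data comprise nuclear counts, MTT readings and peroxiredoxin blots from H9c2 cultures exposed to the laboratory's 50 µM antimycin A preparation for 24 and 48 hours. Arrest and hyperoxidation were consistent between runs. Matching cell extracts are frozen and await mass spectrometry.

Rationale. Metabolite ranking will begin only after the arrest has been tested across antimycin lots. This fermentation product can halt H9c2 growth in one lot and largely spare it in others, while hyperoxidation looks alike. Neither the high dose nor the consistency of existing runs therefore identifies complex III as the cause.

Design. Three numbered lots from at least two suppliers, including reserved original material, will be tested with vehicle in every independent experiment. Each will cover a dose range up to 50 µM. Oxygen consumption will verify inhibition through the end of treatment, and myxothiazol will serve as an unrelated inhibitor. Seeding will leave room for uninhibited growth. One serum batch will be used, followed by confirmation in another.

Primary outcome. Doublings will be calculated from nuclear counts as log2(final count/initial count). The difference from matched vehicle will be reported for each lot with its confidence interval. Discordant lots will not be pooled.

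Supporting outcomes. BrdU incorporation will assess DNA synthesis, and Annexin V/7-AAD will assess death that caspase-3 or TUNEL assays may miss. MTT will be descriptive only, since cell enlargement can mask losses. ATF4, CHOP and HO-1 will be compared on a shared membrane. Disproportionate induction will flag a lot without excluding it, as no threshold has been validated.

Decision rule. If lots agree on arrest at doses that block respiration, ideally with myxothiazol concurring, metabolites will be ranked by changes shared across lots. If any lot sustains the block while proliferation continues, inhibition will be reported as insufficient for arrest in these conditions. The frozen extracts will then be described as responses to the original lot.

Limitations. The frequency and chemical basis of lot differences are unknown. Lower doses will not be assumed to remove them, and the titration will examine this directly.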